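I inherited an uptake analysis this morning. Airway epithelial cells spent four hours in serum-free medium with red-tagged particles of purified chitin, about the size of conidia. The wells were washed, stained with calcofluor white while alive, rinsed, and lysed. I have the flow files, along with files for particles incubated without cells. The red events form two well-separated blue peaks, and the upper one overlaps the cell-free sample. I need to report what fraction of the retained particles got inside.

Normally I would gate on the cell-free sample and call dim particles internal. The weakness is that something outside a cell can also be dim. Living Aspergillus conidia can be suppressed by epithelium and stain poorly without entering it, so even a time-matched reference can greatly exaggerate uptake. For those, I would score position in confocal z-stacks with a membrane label.

These particles are purified chitin, though. They have no metabolism to suppress or germination to arrest, and the material that binds calcofluor is there from the start. There is also no serum to reduce staining. The distinct upper peak sitting on the reference fits that reasoning, so I will use the standard gate.

I will select single red particles, put the threshold in the gap between the blue peaks, and calculate 100 × dim / (dim + bright) for every well. After averaging replicate wells, I will report the percentage of retained particles internalized, noting that anything washed away is absent from the denominator.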